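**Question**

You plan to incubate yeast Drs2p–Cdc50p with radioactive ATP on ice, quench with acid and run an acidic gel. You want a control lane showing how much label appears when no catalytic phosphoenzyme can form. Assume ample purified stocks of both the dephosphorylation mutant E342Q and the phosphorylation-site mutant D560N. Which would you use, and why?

**Model answer**

A mutant is being trusted to lack just one property. Such changes often remove something else, which misleads when the second loss goes unnoticed and contributes to the result. D560N does lower expression and yield of both subunits, so an ordinary culture gives too little for a convincing ATPase control. E342Q, which purifies normally, is better for that job.

Here, however, the protein is already available, and the requirement is an absence of phosphoenzyme. E342Q keeps the aspartate that accepts phosphate and is defective in removing it, so it should still become labelled. D560N has no acceptor. I would therefore use D560N, loading the same amount as wild type and treating both identically.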